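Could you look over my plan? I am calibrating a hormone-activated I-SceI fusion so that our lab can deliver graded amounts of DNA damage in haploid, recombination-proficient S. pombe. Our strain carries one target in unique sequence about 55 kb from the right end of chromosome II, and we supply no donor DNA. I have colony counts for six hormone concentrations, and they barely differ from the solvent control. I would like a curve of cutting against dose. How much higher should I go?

Colony counts fall only when cut cells fail to recover, and near a dispensable chromosome end almost all may recover. They lose the tip and degrade DNA inward, sometimes for about 20 kb, until a repeat recombines with a copy at another end. This supplies a telomere, and the target is gone. Your flat curve could therefore hide complete cutting.

Keep your present doses for now. Check whether anything distal to the target is essential. If nothing is, look inward as far as the first essential gene for repeats shared with other ends. Then run qPCR across the target during the first hours, normalized to an uncut locus, with an inactive fusion as a control. Strong cutting with normal plating means that the readout must change.

For the calibration, move the target to lys1, which has essential genes on both sides, and confirm that cutting there kills. At each dose, divide treated by untreated colony counts, then divide by the same ratio for a strain without the target. Lower values mean more cutting.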